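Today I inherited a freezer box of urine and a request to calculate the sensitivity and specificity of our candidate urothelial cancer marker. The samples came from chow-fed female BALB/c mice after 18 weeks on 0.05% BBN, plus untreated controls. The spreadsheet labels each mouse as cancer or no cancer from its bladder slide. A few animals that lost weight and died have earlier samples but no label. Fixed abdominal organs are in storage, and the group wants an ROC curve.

In BALB/c females given this dose with chow, most urothelial cancers arise in the renal pelvis or ureter. By this stage I should expect them in nearly nine of ten evaluable mice, and bladder cancer in perhaps one of six. Many of my exposed "no cancer" animals probably had tumors shedding into their urine, so a good marker would appear to give false positives.

I need new labels before any curve. I'll request blinded sections of both pelves and the full length of both ureters, however normal they look, because disease is often one-sided. Carcinoma at any urothelial site makes a mouse positive, with sites also tabulated separately. Untreated mice will supply normal tissue, since the opposite side was exposed too.

The early deaths were most likely invasive upper tract cancers as well. I'll check their histology and water records, and look elsewhere if tumors are absent or drinking fell. Mice without usable tissue stay unknown, and I'll test both possible labels.

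The expected rates have little replication, so our slides must decide. I'll also confirm the feed, because diet can move the tumor site.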